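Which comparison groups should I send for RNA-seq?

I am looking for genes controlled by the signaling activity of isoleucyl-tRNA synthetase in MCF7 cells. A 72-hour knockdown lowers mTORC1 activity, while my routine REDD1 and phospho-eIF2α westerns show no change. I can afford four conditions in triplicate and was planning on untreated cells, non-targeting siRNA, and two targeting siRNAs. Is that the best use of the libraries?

You may need translation inhibitor groups, so measure protein synthesis before choosing. Several days without a synthetase can leave cells at roughly a third of their normal output despite westerns like yours, since neither marker is a rate. Your gene list could then largely reflect prolonged slow translation. How often the markers fail is unknown, so check your own cells.

At 72 hours, pulse each group with [³⁵S]methionine/cysteine for two hours in medium with full serum and nutrients. Prepare a blank by adding 100 µM cycloheximide half an hour before the label. Normalize acid-precipitable counts to cell number and compute (knockdown − blank)/(non-targeting − blank).

If the answer is near one, keep your design. If it is low, find cycloheximide and lactimidomycin doses that match it across 72 hours, with fresh drug and medium every day. Check whether they lower phospho/total S6 kinase, then sequence non-targeting, knockdown, and both drug groups, validating hits with your second siRNA. Shared changes could reflect reduced translation. Knockdown-specific changes could reflect either signaling by the enzyme or selective loss of a regulator.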